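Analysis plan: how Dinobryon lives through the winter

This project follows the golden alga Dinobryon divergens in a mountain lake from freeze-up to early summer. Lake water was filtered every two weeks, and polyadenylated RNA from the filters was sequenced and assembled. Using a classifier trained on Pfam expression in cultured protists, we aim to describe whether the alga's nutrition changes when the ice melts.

The species bin will be built twice, because genes missing from a reference appear unexpressed and can reverse a trophic call. Resampling reads cannot reveal this. The evidence comes from a few marine dinoflagellates, so we will test the sensitivity of our own calls.

We will check EukProt and PhyloDB for coverage, add missing lake taxa and note shared transcriptomes, which make agreement less informative. Separate, identical protein searches will retain best hits above a provisional 90% identity. Profiles meeting the model's completeness rule will be restricted to its features, zero-filled, scaled with the training scaler and classified. Monthly majority calls will be displayed for each database, with insufficient data marked separately.

All calls, including concordant ones, will be compared with known biology and each bin's summed transcripts per million for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Dinobryon is a known mixotroph, whichever labels it receives.

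A change at ice melt will be reported as predicted only if both databases and the pathways support it. Otherwise it remains unresolved. Confirmation requires measuring bacterial ingestion.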